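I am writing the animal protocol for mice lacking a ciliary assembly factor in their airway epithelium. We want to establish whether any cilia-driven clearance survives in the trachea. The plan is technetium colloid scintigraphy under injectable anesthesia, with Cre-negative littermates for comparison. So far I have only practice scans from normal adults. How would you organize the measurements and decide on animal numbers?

Measure both genotypes directly after euthanasia, at 37°C, delivering the colloid only once death is confirmed. For fully immotile cilia, you can then plan around a deficit approaching 100%, because normal cilia keep transporting. Under anesthesia, expect a deficit of only about 20%, as each breath out helps move the tracer. That help is large in defective airways and slight in healthy ones, which rules out a baseline correction.

Write in a ketamine/xylazine overdose, intact airways, horizontal positioning, subcutaneous alignment markers and a uniform, minimal delay. Specify slow delivery of about 150 nL, containing about 10 µCi, near the tracheal bifurcation. Acquisition should start within about 30 seconds, last 15 minutes and omit the stomach. Convert counts to the percentage of starting activity lost, and fit the early straight portion, typically five minutes. Your endpoint is 100 × knockout slope/littermate slope.

Take the variance for your power calculation from a pilot. Because findings differ among labs, use it also to check that euthanized littermates approach live clearance, roughly 8–11% per minute depending on site, and that an established immotile strain gives an almost flat curve after death. Budget for a separate breathing group only if total clearance or airflow compensation also interests you.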